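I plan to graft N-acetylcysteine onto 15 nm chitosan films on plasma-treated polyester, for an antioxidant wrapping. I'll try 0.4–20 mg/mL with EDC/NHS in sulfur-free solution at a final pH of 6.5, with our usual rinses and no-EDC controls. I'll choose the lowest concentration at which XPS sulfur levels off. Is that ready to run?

You're reading an element's total as the amount of one product, which overestimates it if something else retains that element. Films this thin run into trouble on gold, where excess thiol apparently displaces the chitosan and attaches to the metal. Sulfur then rises while the coating is being lost.

That requires a support that binds thiols strongly, and yours is polyester. There is no metal for the thiol to compete for or accumulate on. Your solution contributes no other sulfur, and your existing controls will show any reagent that is merely adsorbed. Run the series as written, and take the concentration at the start of the plateau.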